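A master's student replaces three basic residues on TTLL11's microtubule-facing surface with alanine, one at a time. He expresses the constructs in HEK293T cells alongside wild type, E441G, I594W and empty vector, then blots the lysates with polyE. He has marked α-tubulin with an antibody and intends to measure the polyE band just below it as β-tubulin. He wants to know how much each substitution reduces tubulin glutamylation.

**1. Can he trust position to identify β-tubulin?**

He cannot. PolyE binds glutamate chains regardless of the protein carrying them, and in these cells TTLL11 modifies an unknown substrate that runs between α and β. This band persists in mutants that bind microtubules poorly, so selecting it would make damaging substitutions look harmless. Neither empty vector nor inactive E441G produces that signal, so subtraction cannot rescue the measurement.

**2. How should he obtain his numbers?**

He should add a β-tubulin antibody in a second channel and draw separate boxes around α, the middle band and β, running a longer gel if they touch. The readout is β because α is mostly tyrosinated here and is a poor substrate. With R defined as β polyE over total tubulin, activity at matched enzyme expression is (R_mutant − R_empty)/(R_wild-type − R_empty).

**3. How can he tell that he chose correctly?**

Binding-defective I594W should fade at β while retaining the middle band. If it scores like wild type, he should revisit his boxes. This check matters because the expected pattern rests on qualitative overexpression blots.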